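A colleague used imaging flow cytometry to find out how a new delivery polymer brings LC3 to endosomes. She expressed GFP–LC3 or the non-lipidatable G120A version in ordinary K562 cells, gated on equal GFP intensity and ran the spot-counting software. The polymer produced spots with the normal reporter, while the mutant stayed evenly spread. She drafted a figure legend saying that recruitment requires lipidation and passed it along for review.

The legend goes beyond the data. Her gate matches reporter expression, but every gated cell also makes untagged, lipidated LC3, which may outcompete G120A. A mutant that looks diffuse there can still form spots where no LC3 is lipidated.

She should run each reporter in ATG5-knockout cells alongside the parental line, first confirming that the knockout lacks LC3-II even after chloroquine. Each combination gets vehicle, polymer or two hours of starvation, which should induce spots only with normal GFP–LC3 in parental cells. She should subtract each combination's own vehicle count, since knockouts accumulate p62 aggregates that the software will score.

If both reporters respond in knockouts, lipidation is dispensable. If only the normal reporter in parental cells responds, and the endosomes still form in knockouts, her claim is supported. An endosome marker and a blot for saponin-resistant endogenous LC3 will help verify recruitment.

Evidence for this masking is limited, so she may prove right. For now, the legend should say that G120A was not recruited in cells containing endogenous lipidated LC3.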